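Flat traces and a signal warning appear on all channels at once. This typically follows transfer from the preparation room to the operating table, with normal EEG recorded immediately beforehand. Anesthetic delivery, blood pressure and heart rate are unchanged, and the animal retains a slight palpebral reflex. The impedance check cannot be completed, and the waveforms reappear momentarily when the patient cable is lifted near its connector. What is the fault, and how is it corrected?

The likeliest fault is a broken conductor or loose contact at the patient cable connector, strained during transfer. Restoration on lifting the cable localizes it, and the failed impedance check and retained reflex argue against excessive depth.

Unplug the connector, check for bent pins or fluid, dry it and reseat it firmly. If gentle flexing still interrupts the signal, replace the cable. If a good cable also fails, reseat or replace the shared ground and reference leads, then try another amplifier, since its socket may be damaged.

Confirm acceptable impedances, mark the gap as technical loss so it is not scored as suppression, and judge depth clinically meanwhile. To prevent recurrence, unplug the cable before transfers and secure it with a slack loop afterward.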